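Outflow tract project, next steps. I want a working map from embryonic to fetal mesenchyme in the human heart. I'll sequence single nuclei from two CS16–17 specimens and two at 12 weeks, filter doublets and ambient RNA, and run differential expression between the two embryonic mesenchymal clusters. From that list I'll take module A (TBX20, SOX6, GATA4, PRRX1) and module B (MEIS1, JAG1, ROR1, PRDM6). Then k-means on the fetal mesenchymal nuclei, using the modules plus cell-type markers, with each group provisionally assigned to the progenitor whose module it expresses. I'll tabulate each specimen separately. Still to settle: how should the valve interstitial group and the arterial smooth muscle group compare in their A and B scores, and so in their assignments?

I'll start with whether four genes per module give enough signal. A nucleus yields roughly a few thousand transcript counts, so a moderately expressed regulator might contribute zero to three. If each gene is detected in roughly 40% of the nuclei expressing it, about 13% would miss all four. That makes individual scores noisy, but averaging a few hundred nuclei reduces the noise roughly fifteen- to twentyfold. Long genes such as SOX6, MEIS1 and ROR1 also benefit from intronic reads, and abundant cell-type markers will help separate the groups.

Could choosing eight genes and examining only mesenchyme manufacture the map? The genes would have to be unrepresentative enough to reverse the group averages. Yet they come from the embryonic comparison and fit known biology. TBX20 and GATA4 are associated with endocardial cushion and valve development, while JAG1 and PRDM6 are associated with arterial smooth muscle differentiation. Restricting the analysis to mesenchyme hides other descendants, but both target groups lie within it.

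Next I wonder whether the signal lasts. CS16–17 is roughly six weeks after fertilisation, leaving four to six weeks depending on how the fetal age is counted. Transcripts turn over in hours, so the modules must be actively maintained, and cells of different origins could converge on them. These genes have continuing roles in those tissues, so I expect the contrast to persist, although it cannot prove ancestry. That limit is acceptable for a provisional map.

I expect the valve interstitial group to score higher for A and lower for B, assigning it to the A, cushion-like progenitor. Arterial smooth muscle should show the reverse and be assigned to the B progenitor. I would compare gene-scaled scores, expect some overlap from broadly expressed genes such as PRRX1, and look for the same direction in both fetal specimens.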